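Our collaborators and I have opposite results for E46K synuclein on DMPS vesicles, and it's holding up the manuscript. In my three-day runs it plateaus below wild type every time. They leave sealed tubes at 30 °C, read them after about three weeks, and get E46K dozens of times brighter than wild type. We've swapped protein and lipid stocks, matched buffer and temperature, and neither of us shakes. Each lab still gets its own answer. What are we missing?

You are probably both right, because you are measuring at different times. On DMPS, E46K can sit below wild type for days, then rise in further steps to dozens of times its signal, with the largest rise coming around two weeks. Your runs would end on the first plateau. That plateau generally reflects kinetically trapped protein and lipid fibrils whose amount is limited by lipid, leaving much of the monomer free. My best bet is that E46K later converts to, or nucleates, a mature fibril form that consumes this monomer, while wild type stays trapped longer. The timing may differ under your conditions, so check it directly.

The other main candidate is the vessel, since tubes and plates differ in surface, headspace and evaporation. ThT history could also contribute if yours is read repeatedly and theirs is added fresh.

1. Split one master mix per protein between their tubes and your usual vessels, ideally in both labs, with lipid-free controls. Include 0.01% sodium azide and seal well. Read at days 3, 7, 14 and 21, even if the signal looks flat, and allow for day 25 or later if it is still climbing. Use separate triplicate tubes for each time and identical ThT handling. Fix the gain so the wild-type plateau is under 1% of full scale, or the late rise may saturate the detector. A crossover in both vessels means time is responsible, whereas one confined to tubes implicates the vessel. Bright lipid-free E46K would mean the late reaction doesn't need DMPS.

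2. For the quickest clue, ask them to read tubes at day 3, and reread any old samples you still have sealed. If their E46K is below wild type at that point, the results already agree.

3. Ultracentrifuge early and late samples and measure the soluble protein. A large drop for E46K means more fibril, while similar conversion with much higher fluorescence means a brighter structure. Both could contribute.

4. Compare those samples by TEM or AFM, looking for thin, curly fibrils giving way to thicker, straight ones, and by CD for β-sheet near 218 nm. Include wild type, whose structure can change while ThT stays flat. You can also add a few percent of their sonicated three-week E46K to your plateaued reaction. A prompt rise would show that usable monomer remains.

If the crossover holds, report both time points as separate stages of the reaction, and base any claim about aggregation propensity on rates and converted mass, since ThT height alone can't support it.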